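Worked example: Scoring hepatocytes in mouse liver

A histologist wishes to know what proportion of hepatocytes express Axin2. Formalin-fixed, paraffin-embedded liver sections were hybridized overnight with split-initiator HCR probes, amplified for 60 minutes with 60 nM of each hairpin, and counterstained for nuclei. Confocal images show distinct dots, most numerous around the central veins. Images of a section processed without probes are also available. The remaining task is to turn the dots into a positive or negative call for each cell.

Hairpin concentration becomes a concern when amplification runs overnight, because 60 nM can then build up nonspecific signal that inflates counts. Dilution to 6 nM is worth testing in that circumstance. Here, only hybridization ran overnight. Amplification lasted an hour, within the conventional digital HCR window of 45 to 90 minutes, and gave visible dots. The standard concentration is therefore appropriate, and dilution would risk dimming them. Count dots within expanded nuclear outlines, check the no-probe section as usual, and confirm the positive threshold against the images.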